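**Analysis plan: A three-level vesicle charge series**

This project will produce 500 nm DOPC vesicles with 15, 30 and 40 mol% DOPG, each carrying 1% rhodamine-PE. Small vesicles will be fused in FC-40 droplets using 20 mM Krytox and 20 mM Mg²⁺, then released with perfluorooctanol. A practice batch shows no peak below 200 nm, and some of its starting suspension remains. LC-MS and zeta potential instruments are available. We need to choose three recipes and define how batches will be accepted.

Recipes will be derived from relative lipid retention. Mixing at the target ratios would overshoot DOPG throughout the series, because only about a third as much DOPC and dye, proportionally, comes through fusion and release.

**Calibration.** The practice batch and its starting suspension will undergo LC-MS with internal standards. Using standardized signals, we will calculate rᵢ = (finalᵢ/initialᵢ)/(final DOPG/initial DOPG).

**Formulation.** Target fractions tᵢ will be converted to starting fractions by xᵢ = (tᵢ/rᵢ)/Σ(tⱼ/rⱼ). For planning, retentions of one third give starting DOPG levels near 5.5%, 12.5% and 18%. That default comes from a single formulation and may not hold across the series. Each recipe will therefore be bracketed, with 4%, 6% and 9% for the lowest level. We will record vesicle counts, since DOPG-poor mixtures may yield fewer.

**Acceptance.** Batches will be selected and labeled by their final LC-MS composition. Zeta potential will be read alongside extruded references of known DOPG content in identical buffer. A more negative value would suggest remaining enrichment, but cannot establish it, because Krytox or Mg²⁺ carryover could also change the reading.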